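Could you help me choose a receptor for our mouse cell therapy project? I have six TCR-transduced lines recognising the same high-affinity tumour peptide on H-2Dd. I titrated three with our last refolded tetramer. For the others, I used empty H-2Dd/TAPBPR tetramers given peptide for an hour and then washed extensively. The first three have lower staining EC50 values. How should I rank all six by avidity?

Most people would simply sort the EC50 values, but yours partly reflect the reagent. Chaperoned H-2Dd loads slowly, and after an hour it retains TAPBPR through washing, raising EC50 roughly two- to threefold, though this may vary by peptide.

Make one batch with a tenfold molar excess of peptide over monomer, incubated overnight at 4 °C. Block with biotin, wash, and confirm by SDS-PAGE against a no-peptide control that TAPBPR's 45–50 kDa band has vanished. Then retitrate all six lines with that batch, since even fully loaded material can trail refolded tetramer.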